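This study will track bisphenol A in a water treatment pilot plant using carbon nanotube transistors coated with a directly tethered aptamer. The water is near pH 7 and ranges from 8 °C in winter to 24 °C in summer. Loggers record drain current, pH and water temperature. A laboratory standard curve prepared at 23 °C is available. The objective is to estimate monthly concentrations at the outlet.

Each reading will be converted only with a calibration matched to its water temperature. At this pH the analyte is essentially neutral, and the signal depends on rearrangement of the charged aptamer. Cooling can change the unbound conformation, abolishing or inverting the response while binding continues. The existing curve could therefore make winter water appear clean, even after baseline correction.

Standards will be prepared in analyte-free plant water at 8, 12, 16, 20 and 24 °C. Each device will receive triplicate ascending series, with a stable starting baseline and about 15 minutes per level. A nonbinding strand will serve as the control.

Signed responses will be fitted to S = Smax·c/(K + c), where Smax is the saturating response and K the apparent dissociation constant. Unsaturated readings will yield concentrations through c = K·S/(Smax − S).

Intervals where the response fades or changes sign will be mapped more finely. Readings within a silent interval will be reported as unmeasurable, never as nondetects. Whether this nanotube sensor has such an interval remains unknown until calibration.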